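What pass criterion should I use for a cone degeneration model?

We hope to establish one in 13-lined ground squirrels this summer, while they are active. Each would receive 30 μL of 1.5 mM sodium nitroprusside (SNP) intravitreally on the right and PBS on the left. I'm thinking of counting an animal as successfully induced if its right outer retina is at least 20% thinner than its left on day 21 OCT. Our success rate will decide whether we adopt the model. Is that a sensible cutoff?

Change the reference before choosing a cutoff. At that dose, most treated eyes develop patchy degeneration, but roughly half of the PBS eyes are injured as well. Those eyes belong to animals whose treated eye responded, and the injury can be equally severe on both sides. Your rule could therefore reject a squirrel with two badly degenerated retinas. Saline by itself doesn't produce this damage. An effect of SNP on the opposite eye is the likely explanation, though how it would get there is unresolved.

Scan both eyes before injecting, then revisit several registered locations on day 21, since a single spot can miss a patch. For each location, calculate:

Percent thinning = 100 × (baseline thickness − day 21 thickness) / baseline thickness.

Map lesion extent too, and tabulate left-eye damage as a separate outcome. Randomize some squirrels to vehicle only, which shows how much change to expect from injection and rescanning without any SNP.

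Count induction as successful when the treated eye's loss from its own baseline clearly exceeds that vehicle-only range.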